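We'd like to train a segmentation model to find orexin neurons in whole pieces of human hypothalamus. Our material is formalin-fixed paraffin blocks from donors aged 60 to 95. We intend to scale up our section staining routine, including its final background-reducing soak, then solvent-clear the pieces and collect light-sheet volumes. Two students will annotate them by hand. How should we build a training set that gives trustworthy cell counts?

Settle the staining before anyone annotates, since the model will inherit every neuron your students cannot see. If your final soak is copper sulfate, move it. In thick archival human blocks prepared for solvent clearing, copper after the antibodies suppresses the specific signal. Without any treatment, lipofuscin can be annotated as cells. Copper ahead of labeling largely removes that glow while keeping the signal.

Bleach and wash the pieces, then give them three hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, gently shaken in the dark at room temperature. Rinse in PBS for an hour twice, then overnight. Only then stain and clear.

Not every lab gets the same result, so first run neighboring offcuts with early copper, late copper and none. Compare their edges and cores at one exposure. Early copper should separate neurons from pigment best. With that confirmed, use it for every training and test volume, have both students annotate all depths, and hold out whole donors for testing.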